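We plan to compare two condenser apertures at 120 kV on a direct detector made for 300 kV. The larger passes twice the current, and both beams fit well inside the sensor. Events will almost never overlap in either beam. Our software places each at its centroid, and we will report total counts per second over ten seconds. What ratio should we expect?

Coincidence loss would ordinarily flatten the ratio, but your events are too well separated for it to matter.

Centroiding does put an average in place of a true location, and any straggling edge tugs an average sideways. At your voltage this affects events of five or more pixels, probably owing to backscatter. For imaging, their brightest pixel is a better choice, and an even share over the footprint is best.

That error can only spoil a result that depends on where the counts land, and yours is a sum over the whole sensor. An electron placed a pixel away still contributes exactly one count, as it would under either alternative. Expect a ratio close to two, leave the software on centroids, and divide one total by the other.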